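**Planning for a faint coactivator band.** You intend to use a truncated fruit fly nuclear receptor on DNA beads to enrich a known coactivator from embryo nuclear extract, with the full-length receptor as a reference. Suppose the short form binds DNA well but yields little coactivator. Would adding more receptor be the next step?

Test less receptor as well as more. Human ARv7, a truncated androgen receptor, yields less coactivator from HeLa extract at roughly quadruple its best input, even after unbound protein is removed, while the agonist-bound full-length form tolerates more. That warrants checking your fly proteins. Run the entire pulldown with none, a quarter, one and four times each form's planned amount, extending the range wherever recovery keeps improving. Confirm any fall with a fresh preparation. Although not shown to improve on matched loading for comparisons, separate inputs are workable. Load each form at the lowest amount giving its best coactivator yield.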